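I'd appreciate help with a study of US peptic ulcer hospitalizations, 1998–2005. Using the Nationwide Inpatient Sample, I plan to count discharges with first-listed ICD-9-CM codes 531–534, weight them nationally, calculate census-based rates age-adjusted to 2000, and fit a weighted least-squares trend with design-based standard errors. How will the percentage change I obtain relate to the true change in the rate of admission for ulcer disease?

A percentage change tolerates any error that stays proportionally constant, so what matters is whether anything besides ulcer admissions changed between 1998 and 2005.

One candidate is labelling. If endoscopy increasingly reassigned presumed ulcers to gastritis or duodenitis, your rate would fall without any change in illness. However, endoscopy was already routine for upper gastrointestinal bleeding by 1998, and ulcer admissions are dominated by bleeding and perforation, which are usually confirmed by endoscopy or surgery. To manufacture a decline of, say, 20%, a fifth of cases would have to be newly relabelled in seven years, which is implausible. You can check by tabulating codes 535 and 578 alongside, since substantial relabelling should produce an offsetting rise.

The sample also changed, because more states joined the NIS. Its weights reproduce national discharge totals within strata that include region and hospital type, so bias requires the added states to differ in ulcer share within those strata. Your starting year also avoids straddling the 1998 redesign. I would expect a distortion of roughly a few percentage points at most, which you can assess using only the continuously participating states.

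Finally, the denominator spans a census. Population estimates projected from 1990 ran about 2% below the 2000 count, so splicing them onto later figures would create a small artificial drop that would not cancel. Using the revised intercensal estimates removes it.

Your percentage change should therefore be a good estimate of the true change in the age-adjusted admission rate, within its confidence interval and perhaps a few points of systematic error. First-listed coding misses some cases, but a roughly stable missed fraction cancels in the ratio. Report it as the change in hospitalizations primarily for peptic ulcer, remembering that it counts admissions rather than people or new ulcers.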